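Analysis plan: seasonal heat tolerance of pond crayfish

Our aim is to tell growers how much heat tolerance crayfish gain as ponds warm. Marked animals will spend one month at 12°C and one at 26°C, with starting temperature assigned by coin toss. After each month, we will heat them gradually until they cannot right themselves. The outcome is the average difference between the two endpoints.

Each endpoint reflects both current and earlier conditions. In killifish, warm acclimation and testing can raise cold tolerance-test endpoints by roughly 1°C a month later, with no evident reverse effect. Averaging orders would retain half that bias.

Whether crayfish behave similarly is uncertain. We will extend the warm-to-cold leg to six to eight weeks, fit `CTmax ~ temperature * order + log(mass) + sex + (1 | animal)`, and contrast orders at each temperature with confidence intervals. If only cold readings differ, our estimate will use first-period data.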